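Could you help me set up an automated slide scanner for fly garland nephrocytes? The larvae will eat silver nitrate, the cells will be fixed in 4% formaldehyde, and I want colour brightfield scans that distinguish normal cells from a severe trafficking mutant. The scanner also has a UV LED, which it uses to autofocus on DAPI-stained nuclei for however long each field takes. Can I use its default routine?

Silver inclusions in fixed larval garland cells can be just yellowish, and brief UV appears to brown them, so variable autofocus times could create differences between fields. Focus in brightfield instead, and programme one identical UV exposure before every scan, including silver-free controls. Ten seconds works with a 100 W mercury lamp and DAPI filter, but is only a starting point for your LED. Image spare silver-fed and silver-free normal cells at 0, 10 and 20 seconds in total. Adopt an exposure that leaves brown granules only in the silver-fed cells, or use the mercury lamp if neither does.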